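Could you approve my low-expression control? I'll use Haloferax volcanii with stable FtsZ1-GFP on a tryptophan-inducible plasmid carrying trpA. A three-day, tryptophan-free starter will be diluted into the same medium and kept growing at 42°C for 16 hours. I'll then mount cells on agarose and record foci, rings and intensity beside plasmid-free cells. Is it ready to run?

Whenever a baseline depends on leaving out an inducer, I ask whether leftover production has had a chance to pile up. A small amount of a lasting product can give a surprisingly strong response.

For this fusion, that happens in stationary phase. Uninduced cells then have foci about as often as continuously induced cells, though theirs are several small spots, roughly tenfold dimmer. Your starter will probably contain them.

You are imaging after 16 hours of growth, however, and those spots clear in about 12. The foci that outlast regrowth are the single bright ones, probably aggregates, produced by continuous induction, which your cells never receive. Faint midcell rings may remain, but they suit a low-expression control and you already record them separately.

Go ahead as written, and use the 16-hour culture as your baseline.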